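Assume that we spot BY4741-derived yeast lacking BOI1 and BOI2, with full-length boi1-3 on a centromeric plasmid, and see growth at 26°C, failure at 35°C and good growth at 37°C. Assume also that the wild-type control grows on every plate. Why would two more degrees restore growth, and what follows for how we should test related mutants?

This allele really does recover at 37°C, although the cause is unsettled. The testing rule can be derived without it.

A spot grows when the mutant protein supplies at least as much function as the cell needs. Call the supply S(T) and the need N(T), so that growth at temperature T requires S(T) ≥ N(T).

Using 37°C as the sole warm test assumes that S(T) − N(T) only falls as temperature rises. In that case, passing at 37°C would guarantee passing everywhere from 26°C upward.

Heat changes the rest of the cell too, however, so the difference can dip below zero and climb back. One possibility is that the mutant binds PI(4,5)P2 poorly and that a rise in this lipid at 37°C compensates. Overexpressing Mss4, which makes the lipid, partly rescues growth at 35°C, which fits that idea without proving it. A stronger general stress response could also be responsible.

Either way, passing at both ends says nothing certain about the middle. We will therefore spot related mutants beside wild type at 26, 30, 35 and 37°C for two days, and use 35°C as the restrictive temperature for boi1-3.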